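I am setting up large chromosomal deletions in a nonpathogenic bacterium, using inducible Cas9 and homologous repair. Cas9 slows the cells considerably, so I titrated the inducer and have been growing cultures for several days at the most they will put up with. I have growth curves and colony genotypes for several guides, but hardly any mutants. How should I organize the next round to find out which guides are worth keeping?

Keep them all until you have tried a brief exposure well above your present dose. The cells need not grow while being edited, provided they recover afterward. Holding induction low enough for days of growth probably leaves weaker guides short of Cas9.

1. Measure how much inducer the parent without Cas9 tolerates. Below that limit, choose a few doses around five times the level that arrests your editing strain.
2. Grow cultures under selection with no inducer, then wash them.
3. Induce in fresh medium for one doubling time, omitting selection for any marker that repair removes. Spread on plates lacking inducer.
4. Include uninduced and mildly induced cultures, since this approach has had little testing. Adopt the dose with the highest confirmed deletion frequency that leaves enough survivors.
5. Examine about 300 colonies per guide if a frequency of 1% would be useful. Finding none among n means only that the frequency is probably below 3/n in that condition.

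Do not expect improvement if the inducer itself is toxic, the promoter is already fully on, or repair is the bottleneck.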